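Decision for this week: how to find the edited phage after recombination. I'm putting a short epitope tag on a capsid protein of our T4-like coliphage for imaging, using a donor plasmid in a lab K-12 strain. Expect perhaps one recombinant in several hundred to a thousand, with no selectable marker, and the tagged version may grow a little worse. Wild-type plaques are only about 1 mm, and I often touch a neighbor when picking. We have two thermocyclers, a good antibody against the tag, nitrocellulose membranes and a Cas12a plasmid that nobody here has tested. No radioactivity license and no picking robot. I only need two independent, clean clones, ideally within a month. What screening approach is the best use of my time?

I'd use plaque lifts with your tag antibody. You can screen thousands of plaques in two days, it detects the tagged protein itself, and it needs no enrichment that a slower recombinant could lose.

1. Plate the recombination lysate directly on a host without the donor plasmid, which could otherwise give background signal. Aim for 500 to 1,000 plaques on each of ten plates, using 0.7% top agarose. That should give roughly 5 to 30 positives.
2. Chill the plates for an hour, lay on nitrocellulose for 5 to 10 minutes, and mark the orientation with asymmetric needle holes. Take duplicate lifts.
3. Wash off debris, block in 5% milk in TBST, and probe at your Western dilutions. Include wild-type plaques and a dot of any tagged protein as controls.
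4. Core the area under each duplicated signal into 500 µL of SM buffer. Touching neighbors is fine at this stage.
5. Replate at 50 to 100 plaques and lift again, then purify from well-separated plaques until every plaque is positive, usually two or three rounds. Keep the firm agarose for any plate you lift, but use 0.3% ordinary agar for final picking plates, since it can give larger plaques than equally dilute agarose.
6. Confirm by PCR with primers outside the donor homology arms, sequence the product, and run a Western for the tagged protein.

Run two separate recombinations from the start and keep one clone from each, since two from one lysate may be siblings. Allow two to three weeks, and recheck the final stocks for wild type.

If the controls work but the plaques give no signal, the tag may be buried. Try denaturing the membrane, or switch to PCR on pools of 20 to 50 plaques, with one primer in the tag and one outside the arms, and subdivide positive pools.

I'd keep Cas12a for recombinants that prove much rarer than expected. It can work against T4-like phages, but you'd need to validate guides and ensure the edit destroys the target site.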